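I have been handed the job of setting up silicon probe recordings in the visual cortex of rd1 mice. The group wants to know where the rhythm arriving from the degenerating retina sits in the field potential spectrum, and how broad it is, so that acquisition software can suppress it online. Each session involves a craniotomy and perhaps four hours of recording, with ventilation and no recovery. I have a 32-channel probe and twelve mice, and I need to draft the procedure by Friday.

Most people would reach for urethane, since one dose would last the afternoon. But the rhythm I want starts in coupled bipolar and AII amacrine cells, and moving my electrode to cortex cannot undo a drug effect there. Urethane drags it down to about 7-8 Hz and trims around 4 Hz off its width. I would get a lovely spike and program the wrong band.

I will use ketamine/xylazine, at 87.5 and 10 mg/kg intraperitoneally, and accept the chore of 10% ketamine top-ups, starting well inside the first hour. NMDA blockade leaves the isolated retina's rhythm unchanged, which is reassuring. At the eye I should see a matching 10-15 Hz peak, about 5 Hz wide, even with ventilation and paralysis. I must omit diazepam, which nearly erases it.

I will fit log power as an aperiodic background plus Gaussians, taking the mean as the centre and 2.355 standard deviations as the width. Cortex has rhythms of its own, so I need a simultaneous corneal channel and healthy controls. The evidence is slim and says nothing about awake mice, so the software band stays editable.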